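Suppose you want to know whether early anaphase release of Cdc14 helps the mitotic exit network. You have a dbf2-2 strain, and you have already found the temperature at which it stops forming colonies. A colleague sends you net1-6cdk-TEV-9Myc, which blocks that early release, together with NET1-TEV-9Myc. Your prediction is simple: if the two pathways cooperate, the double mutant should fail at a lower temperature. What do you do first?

You make DNA from the gift, because crossing it could confirm your prediction for the wrong reason. With its tag, this allele reportedly worsens dbf2-2. With only the six substitutions, it suppresses the temperature sensitivity.

Some of you will point to the tagged wild type. Draw a square, with normal and mutant Net1 as rows, and tag and no tag as columns. An effect that needs both changes appears in just one corner, and your control sits in another. Your question concerns the untagged mutant, the very corner you lack.

So amplify the substitutions without the tag, install them at NET1 by delitto perfetto, and sequence the whole gene through its stop codon. Now cross, germinate at 23°C, and spot tenfold dilutions of several doubles beside their siblings, both below and above the dbf2-2 limit.

Keep the lesson in proportion. The mechanism is unknown, and the evidence covers one allele and is partly unpublished. You can check it by filling all four corners. Nor does rescue prove that early release inhibits exit, since the substitutions may alter Net1 in other ways.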